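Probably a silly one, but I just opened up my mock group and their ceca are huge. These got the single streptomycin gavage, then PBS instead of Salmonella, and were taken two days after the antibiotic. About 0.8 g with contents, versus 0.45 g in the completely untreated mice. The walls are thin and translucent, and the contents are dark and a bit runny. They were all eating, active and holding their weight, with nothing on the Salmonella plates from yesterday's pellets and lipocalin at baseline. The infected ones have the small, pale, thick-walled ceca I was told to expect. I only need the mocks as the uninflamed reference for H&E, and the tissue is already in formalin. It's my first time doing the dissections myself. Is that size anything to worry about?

No, that's just what a cecum looks like two days after streptomycin, and 0.8 g against 0.45 g is unremarkable. The antibiotic depletes the bacteria that break down mucus and fiber, so that material accumulates and holds water. You get a big, thin-walled cecum with dark, loose contents, like a milder version of a germ-free mouse's.

Inflammation produces the small, pale, thick-walled ceca you saw in the infected group. With steady weights, negative plates and baseline lipocalin, your mocks are the right uninflamed reference, so carry on with the H&E.

A few things will help with the slides:

- Fix for about 24 hours, then transfer to 70% ethanol, or follow your histology core's routine, keeping the timing the same across groups.
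- Ask for cross sections from the same cecal region in every mouse, since the architecture varies along its length.
- Expect the mock mucosa to look a little thin from stretching, with plentiful goblet cells, no real submucosal edema and few or no neutrophils. An organized lymphoid patch near the tip is normal anatomy.
- Have someone code the slides so that you score them blind.

When you plot cecal weights, compare the infected mice with these mocks, because using the untreated animals would understate the shrinkage.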